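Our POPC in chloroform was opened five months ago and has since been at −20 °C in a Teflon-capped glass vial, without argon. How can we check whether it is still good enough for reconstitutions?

The most useful quick check is TLC against fresh POPC, although yours is probably fine for routine reconstitutions. With only one double bond, POPC oxidises slowly at −20 °C. The likelier change is that chloroform has evaporated, leaving the stock more concentrated than the label says.

Let the vial reach room temperature before opening so that water does not condense inside. The solution should be clear and colourless. Spot about 20 and 100 µg on a silica plate, develop in chloroform/methanol/water at 65:25:4, and stain with iodine or primuline. You want one spot matching the reference. Lyso-PC below it and fatty acid near the front indicate hydrolysis, while streaking absent from an equally loaded reference suggests oxidation. TLC can miss early oxidation, so add a lipid hydroperoxide assay, such as ferrous xylenol orange, if your protein is sensitive. Absorbance at 234 nm tells you little here because it mainly reports on polyunsaturated lipids.

Check the concentration with a total phosphorus assay, or dry an aliquot containing 5 to 10 mg to constant weight under vacuum in a tared glass vial. An error of 10 to 20% can matter when the lipid to protein ratio is tight. If you have no TLC supplies, repeat a small, familiar reconstitution and compare its size exclusion or light scattering profile with an earlier one.

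Replace the stock if it is yellow or cloudy or shows extra spots. I would also open a fresh ampoule for precious protein or leak-sensitive transport assays, since the lipid costs less than a repeat. Next time, divide it into glass vials under argon or nitrogen and mark the liquid levels so that evaporation is obvious.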